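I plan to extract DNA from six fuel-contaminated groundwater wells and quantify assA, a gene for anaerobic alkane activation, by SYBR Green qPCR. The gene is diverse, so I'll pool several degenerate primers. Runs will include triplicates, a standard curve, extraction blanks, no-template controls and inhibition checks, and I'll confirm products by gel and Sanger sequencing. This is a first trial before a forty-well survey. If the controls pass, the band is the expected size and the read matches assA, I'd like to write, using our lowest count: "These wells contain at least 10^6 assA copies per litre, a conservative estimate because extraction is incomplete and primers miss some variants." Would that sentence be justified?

"At least" requires that nothing inflates the count by more than the losses reduce it. Incomplete extraction and missed variants both push downward, so I need to look for what pushes upward.

If I suppose one litre extracted into 100 µL, with 2 µL per reaction, 10^6 copies per litre means 20,000 per reaction. That is well clear of sampling noise. Clean blanks would dispose of contamination, and clean no-template controls would make primer dimers alone an unlikely source.

But neither contains community DNA. Ten nanograms of that would hold about two million bacterial genomes, or nearly 10^13 base pairs, offered to a pool of many primer sequences. Once a misprimed product has primer sites at both ends, it can amplify as well as the target. SYBR Green counts it all, and an inhibition check would not reveal the excess.

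Would the gel and read catch it? They would catch a dominant wrong product. However, 20 ng in one band looks sharp, while 80 ng spread over many lengths can be a faint haze. Sanger sequencing would still return the dominant sequence, especially from an excised band. Both checks could therefore pass with assA supplying only a fifth of the fluorescence. They also describe the endpoint, whereas the count comes from an earlier cycle.

Calibration could err upward too, because the primer pool may amplify some native variants better than the standard. Per-cycle gains of 1.95 versus 1.85 give about a threefold difference over 22 cycles. Neither bias is established here, but either could outweigh a twofold extraction loss.

So the sentence would not be justified. I would write: "assA was detected, with apparent concentrations of 10^6 standard-equivalent copies per litre or more; these estimates may be biased in either direction."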